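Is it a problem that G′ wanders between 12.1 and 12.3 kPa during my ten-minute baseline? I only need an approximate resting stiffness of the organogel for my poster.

No, that's fine. A range of 12.1 to 12.3 kPa is less than 1% either side of the middle, which is a steady baseline for an organogel and smaller than the usual difference between separate loadings.

Report it as G′ ≈ 12 kPa, along with the temperature, frequency and strain. Provided that strain was within the linear viscoelastic region, it's a fair resting stiffness for your poster.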